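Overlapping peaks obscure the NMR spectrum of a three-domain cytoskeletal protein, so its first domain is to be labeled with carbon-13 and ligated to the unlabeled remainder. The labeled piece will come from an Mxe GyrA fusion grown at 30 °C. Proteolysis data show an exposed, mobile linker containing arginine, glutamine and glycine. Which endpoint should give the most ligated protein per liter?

Choose glycine first, for a reason that follows from tracking each labeled molecule.

Let E be the amount of fusion made. A fraction h hydrolyzes in the cell, leaving a carboxylic acid that cannot ligate. Thiol converts a fraction t of the survivors into thioester, of which a fraction L ligates. Therefore:

Y = E × (1 − h) × t × L.

Choosing arginine or glutamine for ready cleavage maximizes t, but a junction that reacts easily with thiol may also react with water. Their h can approach 0.5, whereas glycine's tends to stay below 0.1. At those values, with E and L equal, glycine wins whenever its t exceeds 0.5/0.9, or a little over half, of its rival's.

Moreover, t can be raised after harvest, while hydrolysis is permanent. Use 200 mM MESNA in well-buffered HEPES, pH 7.4, for 12 hours or more at room temperature.

Evidence across laboratories is inconsistent, so measure the terms without isotope. Each hydrolysis leaves one free intein, giving h = I/(I + F), where I and F are intein and fusion intensities on a thiol-free gel, each divided by its mass. Check t on the beads and L by trial ligation.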